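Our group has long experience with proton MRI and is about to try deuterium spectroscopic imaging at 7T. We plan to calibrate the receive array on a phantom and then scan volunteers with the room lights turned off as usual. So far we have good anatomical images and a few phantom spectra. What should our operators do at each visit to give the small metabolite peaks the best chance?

Make switching off the lighting breaker part of each visit, unless you have shown that the usual control is equally quiet. That control may leave power supplies active and adding noise at the deuterium frequency, however good your anatomical images look.

Arrange this with facilities first. The breaker may be in the technical room, and using it must be permitted and leave emergency lighting, oxygen monitoring, ventilation and the intercom available.

Once the volunteer is comfortable and expects darkness, close the RF door and turn the breaker off. Check that you can still monitor them. Compare a quick noise scan with a breaker-off reference under similar loading, and restore power only when acquisition ends, before they leave the bore. Calibrate your phantom in that same state, because its coil weights depend on noise covariance.

This advice rests on one installation. To check yours, repeat transmit-free phantom recordings at fixed gain and bandwidth with the lighting on, normally off and isolated. Compare noise levels, spectra and covariance against the isolated state, since the first two alone cannot reveal interference they share.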